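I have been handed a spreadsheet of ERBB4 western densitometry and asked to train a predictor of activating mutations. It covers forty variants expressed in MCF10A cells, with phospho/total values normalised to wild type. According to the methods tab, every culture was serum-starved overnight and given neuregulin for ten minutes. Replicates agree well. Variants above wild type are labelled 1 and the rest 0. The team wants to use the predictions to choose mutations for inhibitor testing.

The predictor will learn whatever these labels mean, so I need to examine them first. I can keep reproducible positives. The zeros are unsafe, because a strongly activating variant can equal wild type after a ligand pulse and only pull ahead after days without EGF. Training on them could steer inhibitor testing away from real drivers, and cross-validation against the same labels would never reveal it.

I will relabel the wild-type-like entries as undetermined, hold them out and request phosphorylation measurements under growth-test conditions:

1. We start from early passages and confirm expression, since wild type can dwindle during long culture even under selection.
2. We plate variants, wild type, vector and the known activator S303F in complete medium, leaving room for eight days of growth.
3. The following day is day 0. We wash and replace the medium, omitting EGF but preserving 10% serum and the other supplements.
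4. Every line is kept both with and without 50 ng/mL neuregulin-1β from that point, with identical feeds.
5. On day 8, we lyse and blot for phospho-ERBB4, total ERBB4 and a loading control. Phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK provide supporting evidence.
6. I divide each phospho/total value by its condition-matched wild-type value and retain total receptor as a separate column.
7. Alongside, we seed 2,000 cells per well in 96-well plates using the same media. I normalise day 8/day 0 viability to wild type, which itself grows with neuregulin.

A variant gets a 1 when its phosphorylation is reproducibly higher, preferably with extra growth. The schedule rests on few variants and comes with no validated threshold, so I will discard negatives from any run where S303F fails to separate. Other negatives go into IL3-deprived Ba/F3 cells before receiving even a provisional 0, since variants commonly score in just one model. Model fitting can wait for those labels.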